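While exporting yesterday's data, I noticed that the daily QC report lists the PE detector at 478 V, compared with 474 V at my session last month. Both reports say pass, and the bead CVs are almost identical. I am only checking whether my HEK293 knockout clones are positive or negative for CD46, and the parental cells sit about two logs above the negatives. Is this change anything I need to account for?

No, you don't need to account for it. The QC software adjusts each detector's voltage to keep the beads at their target brightness, so a few volts of movement over a month is normal. Two passes with almost identical CVs tell you the instrument is behaving consistently.

Even if that 4 V increase carried straight through to your samples, it would change the PE signal by only about 6%, or 0.03 logs, against your roughly hundredfold separation. It would also move the parental cells and clones together, so it couldn't turn a negative into a positive. Go ahead and analyse yesterday's data as they are.

I'd gate on live single cells and set the CD46 boundary using controls from the same session. A confirmed knockout stained with the same antibody is the best negative, but unstained or isotype-stained parental cells are fine with a gap this large. True knockouts can sit slightly above unstained cells because of background antibody binding. Next time, load your usual settings, check that the parental peak is on scale, and collect about 10,000 cells per clone. There is no need to force the voltage back to 474 V.

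As you export, overlay each clone's histogram on the parental one, since the shape tells you more than the percentage positive. A single peak with the negatives is what you want. A single intermediate peak suggests a remaining functional allele or an in-frame edit, while two peaks suggest a mixed clone that needs recloning. Keep two or three cleanly negative clones, freeze them early, and confirm their edits by sequencing.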